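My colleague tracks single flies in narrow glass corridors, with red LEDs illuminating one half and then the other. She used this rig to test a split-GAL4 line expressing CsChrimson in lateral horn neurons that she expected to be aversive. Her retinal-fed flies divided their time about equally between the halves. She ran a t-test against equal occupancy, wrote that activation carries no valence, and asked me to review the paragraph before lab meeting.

A fly's time in the lit half comes from two things acting together: its response to the light itself and its response to having the target neurons activated. The tracker records only the combined outcome. Equal occupancy could mean that both are absent, or that they pull in opposite directions.

The second reading is plausible here. Red light can attract flies carrying an empty split-GAL4 driver and the effector, even where empty conventional GAL4 flies are indifferent. If her background is attracted, then neurons that bring it back to an even split are aversive. Using corridors instead of quadrants does nothing to separate the two responses. Alternating the halves removes a preference for one end, but a fly that likes light simply follows it.

I advised her to withhold the conclusion and repeat the experiment with a matched control. She should cross a stock carrying both empty hemidrivers, preferably at her line's insertion sites, to the same CsChrimson stock. Both genotypes need identical rearing, retinal and LED settings, and should be mixed across corridors and sessions.

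For each fly, she should compute PI = (time lit − time dark) / total time, averaged over both arrangements. The effect is the experimental mean minus the control mean, with standard error √(s₁²/n₁ + s₂²/n₂). Here s is each genotype's standard deviation and n counts independently tested flies. A confidence interval wholly below zero indicates relative avoidance, and one wholly above indicates relative approach. To claim no meaningful effect, she needs the interval inside a margin fixed in advance.

Support for the control attraction is limited and its cause is unknown, so her rig may show little of it. Overlaying the time courses and plotting the control by day will tell her. Any hit then needs a second driver and an expression check in both brain and nerve cord.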